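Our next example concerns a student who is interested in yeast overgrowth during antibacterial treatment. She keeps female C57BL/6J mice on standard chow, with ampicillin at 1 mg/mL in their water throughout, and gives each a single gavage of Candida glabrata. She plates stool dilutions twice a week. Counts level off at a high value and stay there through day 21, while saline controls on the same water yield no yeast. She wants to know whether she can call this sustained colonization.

She can. Think about when we would hesitate. If her question concerned life among undisturbed gut bacteria, ampicillin would compromise the answer by suppressing competitors. She would then need plain water and sensitive plating, expecting perhaps a thousand CFU per gram of cecum, or possibly nothing. Lasting carriage in untreated mice rests on one facility's experience, and results elsewhere are mixed, so you would have to check it with your own pilot.

But look at what she is studying: overgrowth during antibacterial treatment. The disturbed community is the very condition she wants, and the standard antibiotic model suits her purpose.

So she analyzes the plates in the ordinary way. She multiplies colonies by the dilution factor and the homogenate volume, then divides by the product of plated volume and stool mass in grams. She plots the logarithm for each mouse over time. A plateau lasting to day 21 is far too late to be passing inoculum, and her controls are clean. She reports three weeks of colonization in ampicillin-treated mice.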